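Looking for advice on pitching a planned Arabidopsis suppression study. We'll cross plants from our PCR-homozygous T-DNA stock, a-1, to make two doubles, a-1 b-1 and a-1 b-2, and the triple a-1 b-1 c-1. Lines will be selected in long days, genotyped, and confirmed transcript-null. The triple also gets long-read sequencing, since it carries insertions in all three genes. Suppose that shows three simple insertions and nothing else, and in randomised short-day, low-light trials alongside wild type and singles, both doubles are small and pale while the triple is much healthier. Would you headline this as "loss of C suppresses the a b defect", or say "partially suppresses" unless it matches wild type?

Two pale doubles and a healthier triple would fit suppression, provided C is the relevant difference between them. Two b alleles make a peculiarity of either b stock unlikely, but both doubles descend from the same a-1 stock. PCR homozygosity establishes only that one insertion is fixed. T-DNA stocks can also carry other insertions, deletions or rearrangements that are still segregating.

Suppose one such lesion reached both doubles and missed the triple. If it causes poor growth in short days and low light, I would see exactly the predicted result with C doing nothing. Selection in long days could let it pass unnoticed. A healthy a-1 single wouldn't exclude it, because that line might lack the lesion, or the lesion might matter only without B. The clean long-read result doesn't help either, since the triple is precisely the line that would be clean under this explanation. The sick plants are the ones left unsequenced.

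Could the added T-DNA instead restore expression from a-1 or b-1? That can happen with intronic insertions, but confirming that the triple is transcript-null rules it out. Randomisation deals with shelf position. And if the triple had stayed pale, its clean genome would have supported a real a b defect. It is the healthy outcome that leaves both the defect and its suppression uncertain.

I can't say that a hidden lesion is the likelier explanation, but it is a credible risk, and it would overturn either headline. Adding "partially" changes only the claimed size of the effect. What I need is to vary C within the background known to be clean.

Before pitching it, I would put a genomic copy of C into the sequenced triple and compare several independent expressing lines with empty-vector controls in the same short-day, low-light conditions. If restoring C brings back small, pale plants, I would claim suppression, calling it partial if the triple falls measurably short of wild type. If they stay healthy, I would withhold that claim and sequence the doubles for a shared lesion.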